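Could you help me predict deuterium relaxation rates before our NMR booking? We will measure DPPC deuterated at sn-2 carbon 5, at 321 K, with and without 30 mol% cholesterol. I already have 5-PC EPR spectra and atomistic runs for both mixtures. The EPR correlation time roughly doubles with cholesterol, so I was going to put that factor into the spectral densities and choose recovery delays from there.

That doubling belongs to the nitroxide. In simulated fluid DPPC, the matching host segment gains considerable order but keeps nearly the same effective time. Shortening the time with a fixed-diffusion cone model would also mislead you, since slower diffusion offsets the tighter confinement.

First, establish what your host does. Take u as the normalised cross product of the two carbon-5 C–H bonds, or of the two N–C bonds for the label. Compute the second Legendre polynomial of u(0)·u(t), averaged over lipids and origins. Once it plateaus, fit (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S². For each mixture, keep the order S and the effective time wτ1 + (1 − w)τ2 as separate results.

Next, calculate correlation functions for the individual host C–H bonds, because deuterium relaxation follows the bond itself. Their times can shorten even when the segment axis's time holds steady. Fourier transform the decaying parts to obtain your spectral densities.

Findings vary between groups, so bracket the predicted delays generously and use your NMR rates to test the simulated host.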